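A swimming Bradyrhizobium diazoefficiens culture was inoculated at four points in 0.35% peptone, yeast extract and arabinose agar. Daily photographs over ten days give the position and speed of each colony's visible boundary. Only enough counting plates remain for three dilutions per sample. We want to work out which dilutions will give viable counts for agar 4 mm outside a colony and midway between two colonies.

A visible boundary marks only where cells become noticeable. The extrapolation n(x) = n₀exp(−x/L) needs an edge density n₀ and a decay length L, but thin agar hides cells, and swimmers apparently outrun the front. Guessing both can underestimate density 100-fold. Start instead from roughly 10⁷ CFU/ml at 4 mm and 10⁸ between colonies. A 0.02 ml drop at total dilution D yields 0.02nD colonies, so twenty colonies requires D = 10⁻⁴ and 10⁻⁵, respectively. These densities come from one strain, so plate tenfold either side too, and calculate n = colonies/(0.02D).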